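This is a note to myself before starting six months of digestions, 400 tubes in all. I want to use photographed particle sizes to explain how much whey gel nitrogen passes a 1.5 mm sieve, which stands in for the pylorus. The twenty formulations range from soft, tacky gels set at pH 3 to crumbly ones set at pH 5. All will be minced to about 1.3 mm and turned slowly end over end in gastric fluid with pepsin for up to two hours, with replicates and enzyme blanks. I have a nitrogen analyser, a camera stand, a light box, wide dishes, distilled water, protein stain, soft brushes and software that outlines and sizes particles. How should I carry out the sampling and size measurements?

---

The obvious procedure is to sieve each digest, rinse the solids into distilled water, stain them, brush them apart and photograph them. It would give clean outlines, but those outlines explain passage only if they belong to the objects that met the sieve.

The gel starts at about 1.3 mm, already below the 1.5 mm opening. Apart from oversized or elongated pieces, it should mostly pass unless it swells or sticks together. Slow tumbling brings pieces into repeated contact with little force to separate them. The tacky pH 3 gels may therefore form clumps, while the crumbly pH 5 gels shed fines. Clumping is a risk, not a certainty, but brushing would erase it, leaving small measured particles beside unexplained high nitrogen retention. The error would track formulation, so replicates and enzyme blanks would not remove it.

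Distilled water would alter the pieces again. Removing salt and shifting pH changes the swelling of charged protein gels, probably by different amounts across this range, and staining may add shrinkage. Continued pepsin action matters less if photography takes only a minute or two. Dissolved peptides will pass unseen, but their nitrogen can be measured separately.

Each time point should therefore use a whole tube, since pipetting would select against clumps. The contents should be poured gently into a wide dish on the light box and photographed at once with a scale, in their own digestion fluid, unstained and unbrushed. Clumps should count as single objects, with automatic splitting switched off. The same contents should then go through the sieve in a fixed manner. Nitrogen should be measured in the retained material, the filtrate and a clarified portion of filtrate, separating passage as particles from passage in solution.

Before the 400 tubes begin, the tackiest and crumbliest gels should be run this way, with a gentle rock of the dish to distinguish true clumps from touching neighbours and confirm that the software agrees. With fairly high confidence, the size to record is that of the undisturbed material, clumps included.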